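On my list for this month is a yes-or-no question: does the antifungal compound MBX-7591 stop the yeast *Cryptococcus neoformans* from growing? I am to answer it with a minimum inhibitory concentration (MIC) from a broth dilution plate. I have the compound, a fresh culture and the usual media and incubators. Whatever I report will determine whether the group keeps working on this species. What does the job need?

My instinct is to incubate one plate in air, as the standard method says. That would mislead me. In broth, MBX-7591 does little to *C. neoformans* in air, yet in host-like 5% CO2 its MIC is roughly 2 µg/mL. The mold *Aspergillus fumigatus* responds equally in both, so experience with that species would give me no warning. Above all, I need a second plate in CO2.

I'll make two identical twofold dilution series, staying within the compound's solubility, in RPMI 1640 with 165 mM MOPS buffer at pH 7. Each plate gets drug-free wells and medium-only wells. I'll add no fatty acid supplements, because oleic acid counteracts the compound.

One yeast suspension will supply both plates, giving 1,000 cells/mL in 200 µL per well. I'll cover them with gas-permeable membranes and hold them at 35°C for 72 hours, one in air and one in 5% CO2.

Before reading, I'll look at the controls. Poor drug-free growth would make inhibition hard to judge, so that calls for a repeat with another isolate. If the pH has drifted, I'll repeat in pH-matched medium. With sound controls, each MIC is the lowest concentration with no visible growth, judged against wells from the same atmosphere.

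Then I'll divide the air MIC by the CO2 MIC. As a rule of thumb, a ratio of four or more that holds on repetition is real. If the values agree within twofold, air will do for this compound and isolate. If everything grows in air, I'll write that MIC as greater than my top concentration.

Both numbers go in the report, because I can't say which one forecasts a response in patients. I'll recommend keeping the species if either plate shows useful potency, and moving it down the list if both are negative.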